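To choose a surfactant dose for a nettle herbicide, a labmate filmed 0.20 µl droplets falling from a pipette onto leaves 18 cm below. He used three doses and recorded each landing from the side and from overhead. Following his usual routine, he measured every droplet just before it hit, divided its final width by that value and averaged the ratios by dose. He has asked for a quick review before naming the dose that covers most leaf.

These averages cannot yet identify the winner. Stronger surfactant mixtures are more prone to carrying bubbles out of a pipette, and the added air enlarges the measured starting diameter. A dose can therefore wet more leaf yet earn a smaller ratio. The effect is only thinly documented, so he should inspect his own frames for it.

He should outline the overhead footprints at one time after settling and rank the doses by that area, A. If he still wants a ratio, he should divide √(4A/π) by the volume-based diameter, (6V/π)^(1/3), which is 0.726 mm here.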